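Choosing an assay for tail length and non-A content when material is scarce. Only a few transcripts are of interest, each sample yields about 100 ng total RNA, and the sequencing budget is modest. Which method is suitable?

Use 3' adapter ligation followed by gene-specific RT-PCR and amplicon sequencing. It works with 100 ng, preserves terminal non-A bases and spends reads only on your targets.

Ligate a preadenylated, 3'-blocked adapter carrying a 10 to 12 nt UMI to total RNA, using truncated T4 RNA ligase 2 KQ and about 15% PEG 8000 overnight at 16 °C. Skip oligo(dT) selection, which loses short tails. Reverse transcribe from the adapter, without extra primer Ts that favour A-ended tails, then amplify with nested forward primers about 100 to 200 nt upstream of the poly(A) site, using as few cycles as possible. Barcode and pool, aiming for 5,000 to 10,000 reads per target per sample.

A small paired-end MiSeq run with around 20% PhiX suits short tails and terminal additions, although standard base calls become unreliable in long homopolymers. For tails much beyond 80 nt, or internal non-A bases, a share of a PacBio HiFi run is better. Nanopore amplicons are economical when length matters most, while direct RNA sequencing generally needs more input.

Include spike-ins with pure tails of known lengths to measure PCR bias and false non-A calls, and check each gene's poly(A) site in your tissue before ordering primers. Amplicons may overstate U at the start of tails, so before interpreting non-A bases, confirm their position and frequency with a different library type. Junction-spanning reads from ribodepleted RNA-seq of one matched sample can test the first positions.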